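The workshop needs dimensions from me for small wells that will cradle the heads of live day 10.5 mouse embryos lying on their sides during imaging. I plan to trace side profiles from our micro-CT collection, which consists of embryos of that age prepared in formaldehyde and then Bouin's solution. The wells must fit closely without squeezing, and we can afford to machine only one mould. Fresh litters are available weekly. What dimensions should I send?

Wells cut to those profiles could be much too tight. That preparation can leave a young, unossified head at roughly three quarters of its living linear size, so a little extra clearance would not cover the gap. It can also change the outline, which enlarging the drawing would not repair.

Different labs get different results, so I should not stake the mould on a borrowed factor. I will photograph six to ten fresh embryos from the side, submerged with a scale, and again after each fixative and a scan, following the collection's schedule. A few repeat pictures after repositioning will tell me my error.

For each head, I will divide processed length by fresh length and compare the outlines separately. If the ratio is steady, I can try dividing the collection's lengths by it to estimate the range of living sizes that the wells must accept.

I will hold the order until then, draw the well outline from the fresh photographs, and add working clearance to the living dimensions.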